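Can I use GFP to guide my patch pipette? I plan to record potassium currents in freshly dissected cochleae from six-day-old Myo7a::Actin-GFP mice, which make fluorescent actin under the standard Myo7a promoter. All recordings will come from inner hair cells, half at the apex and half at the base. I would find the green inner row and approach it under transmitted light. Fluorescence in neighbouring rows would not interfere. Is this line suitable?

Yes, it is. The line causes trouble when you need outer hair cells. In these mice at six days, the promoter misses most of them, leaving weak expression at the apex, occasional expression in the middle turn and essentially none at the base. Your recordings, however, all come from neonatal inner hair cells, where expression is clear. A few green outer cells will do no harm, and dark ones will cost you nothing. Keep the line, locate the inner row by its fluorescence and patch as you planned.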